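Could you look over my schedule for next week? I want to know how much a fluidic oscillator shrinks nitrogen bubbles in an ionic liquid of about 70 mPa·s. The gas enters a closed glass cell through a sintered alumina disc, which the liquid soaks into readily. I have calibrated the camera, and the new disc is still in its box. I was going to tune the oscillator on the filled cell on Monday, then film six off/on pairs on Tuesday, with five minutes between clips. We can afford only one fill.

Please move all your steady filming ahead of any oscillation, including Monday's tuning. Once a disc has been pulsed in a viscous liquid that wets it, expect its steady bubbles to be a quarter to nearly a half smaller. Reverse pulses probably pull liquid into the pores and narrow them. This lasts about half an hour, or possibly until the disc is dried, so your "off" clips would make the oscillator look weaker than it is.

Here is the schedule I would use.

1. Install the disc clean and dry, and set the lighting and focus under steady gas. Isolate the cell whenever you tune the oscillator.
2. Wait for the steady bubble size to settle, then film all six baseline clips. If the oscillatory clips will take an hour, spread these over an hour too, so that you can estimate drift.
3. Turn on the oscillator and match the mean flow at the cell outlet to its earlier value. Let the size settle and film all six oscillatory clips.
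4. If you have time, go back to steady gas and film periodically for another 90 minutes. Label these clips by time since the switch. They form a third condition, so keep them out of both the baseline and any drift correction.
5. Calculate the number-mean diameters before (S), during (O) and after (P) oscillation. Report 1 − O/S as the reduction and 1 − P/S as the carryover. Make sure that S − O is clearly larger than the extrapolated baseline drift.
6. Overlay the histograms. Claim recovery only if both the mean and the distribution return to within baseline scatter.

Your single fill gives repeated measurements of one run. An independent repeat requires draining, cleaning and drying the cell and disc, then recovering the original baseline.

The evidence for this memory is narrow, and a sealed cell may exaggerate it. If you get more liquid, run the same timetable entirely under steady flow to see what time alone does.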